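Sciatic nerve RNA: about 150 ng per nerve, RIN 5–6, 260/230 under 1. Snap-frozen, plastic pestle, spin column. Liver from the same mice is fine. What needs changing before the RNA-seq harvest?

Change the disruption and lysis first. A plastic pestle barely breaks the collagenous nerve sheath, so RNA stays trapped and degrades as the tissue thaws, while myelin lipid interferes with the column. The good liver RNA argues against bad reagents.

1. Dissect the nerves first, ideally freezing them within five minutes of death. Trim off fat and muscle quickly, and keep them frozen until lysis.
2. Homogenise each frozen nerve in 1 ml of QIAzol or TRIzol with a 5 mm steel bead, for two runs of two minutes at 25 to 30 Hz, cooling between runs. Repeat if strands remain. Without a bead mill, pulverise under liquid nitrogen or use a rotor-stator.
3. Leave for five minutes, add 200 µl of chloroform, shake, and spin at 12,000 g for 15 minutes at 4°C. Take the aqueous phase, staying clear of the interface.
4. Add ethanol as the kit directs and load a low-elution-volume column, such as RNeasy Micro, with on-column DNase treatment.
5. Add an extra ethanol-based wash, spin dry in a fresh tube, and elute in about 14 µl. This reduces guanidine carryover and concentrates the RNA.
6. Quantify by Qubit and check integrity on a Pico or high-sensitivity assay. Below roughly 20 ng/µl, 260/230 is unreliable, so don't reject samples on that alone.

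Try this on three or four spare mice, processing one nerve each way. For adult nerves, aim for several hundred nanograms or more and a RIN of at least 7. If yield improves but RIN does not, look for dissection delays or thawing, and try homogenising fresh nerve immediately. If only yield remains low, pool both nerves from each mouse where the design allows.

If RIN stays at 5 to 6, use a low-input ribosomal RNA depletion library for every sample, since poly(A) selection gives a strong 3′ bias with degraded RNA. A true 150 ng is enough for that.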